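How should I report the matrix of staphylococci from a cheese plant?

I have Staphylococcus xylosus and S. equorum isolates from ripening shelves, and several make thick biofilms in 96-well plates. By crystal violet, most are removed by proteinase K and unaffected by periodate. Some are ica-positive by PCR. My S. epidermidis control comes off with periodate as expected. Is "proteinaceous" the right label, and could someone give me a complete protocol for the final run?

For now, write "protein contributes; PNAG undetermined, possibly mixed". PNAG is poly-N-acetylglucosamine, the polysaccharide made by the ica products. In S. epidermidis, biofilms that depend on it can survive periodate, probably because oxidation opens the sugar rings without breaking the chain. This can happen while a control strain detaches, and the same biofilm can need protein too. The decisive addition is dispersin B, which cleaves PNAG.

1. Grow and wash replicate biofilms, including known PNAG-dependent and PNAG-independent strains. Exclude any with biomass near background.
2. Treat one set with dispersin B at 20 µg/ml for 30 minutes at 30°C.
3. Treat another with proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
4. Treat a third with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C. Give all three treatments matched buffer controls.
5. Wash, stain, and subtract blanks. Calculate removal as 100 × (1 − treated/control), judging it against replicate variation and your references.
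6. Boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody. PCR alone cannot show production.

If both enzymes work, the matrix is mixed. If dispersin B is the only effective enzyme, it is PNAG-dependent, whatever periodate does. If only proteinase K works, a negative blot supports "protein-dependent, PNAG-independent", while a positive blot shows PNAG without a demonstrated structural role. Periodate removal with negative dispersin B and blot results suggests another carbohydrate. If nothing works, leave it unresolved.

Some labs find no periodate resistance even in S. epidermidis, and I cannot give you a rate for your species. Check by looking for blot-positive isolates that detach in step 2 but survive step 4. Report your growth conditions too, since they affect the matrix.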